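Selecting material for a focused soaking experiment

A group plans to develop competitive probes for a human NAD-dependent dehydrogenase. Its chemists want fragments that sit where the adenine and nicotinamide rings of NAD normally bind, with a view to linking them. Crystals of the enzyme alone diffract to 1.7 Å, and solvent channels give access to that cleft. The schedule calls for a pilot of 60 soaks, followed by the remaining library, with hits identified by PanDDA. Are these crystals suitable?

Use the apo crystals and begin with the pilot, as scheduled. The choice follows from where the fragments are required to bind.

Adding a cofactor is valuable when its absence leaves nearby loops disordered and the project can afford to give up its pocket. Such loops can produce enough false PanDDA events to obscure real binding, even in crystals that diffract well. A campaign that would accept hits at any site then does better with the cofactor-bound form.

Here, however, the adenine and nicotinamide subsites are the whole object of the experiment. Bound NAD would fill both and block the weakly binding fragments that the chemists hope to link. However clean the resulting maps were, they would report on other parts of the protein. Comparing loop order with and without NAD would therefore not alter the decision, and it need not be added to the schedule.

The group should soak its first 60 fragments into the existing crystal form, examine the events in the cleft in the ordinary way, and continue from there into the library.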